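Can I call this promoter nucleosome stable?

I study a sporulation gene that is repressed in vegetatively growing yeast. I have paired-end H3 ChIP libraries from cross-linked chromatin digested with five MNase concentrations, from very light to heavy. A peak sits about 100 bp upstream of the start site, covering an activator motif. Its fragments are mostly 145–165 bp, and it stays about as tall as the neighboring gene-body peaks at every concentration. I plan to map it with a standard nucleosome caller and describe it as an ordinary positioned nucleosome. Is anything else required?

Best answer: Your plan is sound, and the standard workflow will do.

The promoters that need special treatment are those with a trough in the nucleosome-sized profile. Such a trough can conceal a fragile particle that even the lightest digest has cut to under about 140 bp. It becomes visible when that digest's short fragments are normalized to their own total, and its signal fades as digestion increases.

Your particle protects a full nucleosome's length of DNA and keeps pace with its neighbors through the heaviest digest. It is plainly not being lost to early internal cutting, so you can read its peak at face value.

1. Keep properly paired fragments of 140–200 bp, after confirming on the length histograms that this range captures the mononucleosome peak.

2. Pool replicates that agree, keeping the five concentrations separate for now. Express each track as counts per million retained fragments.

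3. Combine the mononucleosomal fragments across digests and run your caller on them. Take the summit of the smoothed fragment midpoints as the estimated center.

4. Report the spread of those midpoints, which shows how tightly the nucleosome is positioned. Treat about 73 bp on either side of the center as its footprint, and note where the motif falls. A motif near the edge is less securely covered than one near the middle.

5. Plot the peak's normalized signal at each concentration alongside that of its gene-body neighbors. This documents the resistance to digestion that you describe.

You can then write that a positioned, MNase-resistant nucleosome covers the motif under repressing conditions. Any short fragments appearing there after heavy digestion are expected breakdown products and do not change that reading. Avoid quoting a percentage of cells that carry the nucleosome, since these tracks are relative population averages and do not measure absolute occupancy.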